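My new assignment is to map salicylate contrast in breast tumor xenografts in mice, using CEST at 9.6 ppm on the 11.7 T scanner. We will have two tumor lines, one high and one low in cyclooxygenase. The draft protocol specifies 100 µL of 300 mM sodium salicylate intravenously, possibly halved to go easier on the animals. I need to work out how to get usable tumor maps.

Before anything else, I must compare three formulations in our own tumors at the dose we will really use: aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine, all equimolar.

The draft assumes that injecting the signal-bearing molecule must be best. That reasoning fails in healthy male mouse kidneys at 11.7 T. Aspirin has no signal until converted, yet at our full dose its lysine formulation gives about three times the contrast there and peaks just as soon. I can't take that ranking for granted in tumors.

1. I will settle the dose first. Aspirin does give contrast in breast xenografts, but halving the dose costs roughly three quarters of it. I therefore favor 100 µL of 300 mM. That is a hefty 240 mg/kg or so of aspirin, with tolerability still undetermined, so toxicity monitoring goes into the protocol.
2. I will assign a few mice to each formulation, balancing the tumor lines. High and low cyclooxygenase tumors reach similar contrast, so expression won't guide my choice of agent.
3. I will collect an unsaturated image and baseline pairs at ±9.6 ppm, using 6 µT for 3 seconds per saturated image.
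4. I will inject intravenously and scan for about 70 minutes, and never less than 60.
5. For each pair, I will subtract the positive-offset signal from the negative-offset signal and divide by the unsaturated signal. Then I will remove the baseline and smooth across about 20 images, at the cost of blurring brief lags.
6. I will compare the tumor curves, with muscle as a background check.

If aspirin outperforms both salicylate groups, I will write it into the protocol. If lysine brings salicylate level with it, I will credit the formulation and take either lysine preparation. If the plain sodium salt matches or beats them, the draft stays.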